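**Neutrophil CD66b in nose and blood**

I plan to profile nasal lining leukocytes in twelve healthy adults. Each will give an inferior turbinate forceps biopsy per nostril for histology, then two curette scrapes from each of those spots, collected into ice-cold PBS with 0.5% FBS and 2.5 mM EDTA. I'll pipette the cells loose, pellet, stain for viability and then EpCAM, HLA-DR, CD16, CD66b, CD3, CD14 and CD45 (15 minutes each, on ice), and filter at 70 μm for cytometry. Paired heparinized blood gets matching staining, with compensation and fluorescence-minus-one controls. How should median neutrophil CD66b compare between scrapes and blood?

The natural expectation is that CD66b will be clearly higher in the scrapes. Neutrophils move it from their granules to the surface as they leave the circulation and enter the mucosa, whereas promptly handled blood neutrophils remain close to rest.

That assumes the scraped neutrophils come from the mucosa, so I would ask how much blood comes with them. A light scrape of intact lining usually collects little. Here, however, the curette passes over spots that have just had a forceps biopsy, and the inferior turbinate is very vascular. You will be scraping a bleeding wound.

Blood holds roughly 2,000 to 7,000 neutrophils per microlitre, so just 10 µL adds tens of thousands. A scrape of healthy lining is mostly epithelium and might yield, as a rough estimate, hundreds to thousands of neutrophils. Blood cells could easily be the majority, and once they are, the median falls within their distribution and the mucosal cells become a bright tail. Your panel cannot reliably separate the two, since both carry CD45, CD16 and CD66b, and neither pelleting nor filtering removes blood neutrophils. Clotting and wound contact may raise their CD66b somewhat, but that would reflect the sampling.

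The remedy is to scrape intact mucosa before taking any biopsy. Record visible blood, and count red cells in an aliquot before any lysis. Each donor's blood ratio of neutrophils to red cells will then let you estimate the carryover.

With the order reversed, you should see higher nasal CD66b. As planned, expect the scrape median to be pulled toward the blood value, with a small or absent difference that varies with how much each person bleeds.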